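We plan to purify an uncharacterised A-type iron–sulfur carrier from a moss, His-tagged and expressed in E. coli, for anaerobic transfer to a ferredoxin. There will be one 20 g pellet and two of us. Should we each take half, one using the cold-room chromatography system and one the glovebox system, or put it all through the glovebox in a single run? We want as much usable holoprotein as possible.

Best answer: A single run stakes everything on the cautious-looking condition before you know what this protein tolerates. Removing one hazard doesn't guarantee that a protein stays in solution, and even close relatives can respond differently.

His-tagged mouse ISCA1 can precipitate during anaerobic purification but come through air with a nearly full, transferable [2Fe–2S] cluster, while ISCA2 does well in the box. Nobody knows why, and reports from other labs are mixed, so this only gives you a reason to check your carrier. You might lose it in the box and wrongly call it intractable. Air has its own risk: it can move some of yeast Fep1's cluster to different cysteines with little change in iron or sulfide content.

So take half each, share the same buffers, and don't pool the products. Overlay the UV-visible spectra before looking at amounts, adding Mössbauer or resonance Raman if the comparison is unclear. Treat a difference as possible oxygen alteration and go anaerobic. With matching spectra, measure iron and sulfide and adopt the route that recovers more soluble, loaded protein. Should only the cold room deliver, check the cluster type against whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe cultures, then take that protein into the box for transfer.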